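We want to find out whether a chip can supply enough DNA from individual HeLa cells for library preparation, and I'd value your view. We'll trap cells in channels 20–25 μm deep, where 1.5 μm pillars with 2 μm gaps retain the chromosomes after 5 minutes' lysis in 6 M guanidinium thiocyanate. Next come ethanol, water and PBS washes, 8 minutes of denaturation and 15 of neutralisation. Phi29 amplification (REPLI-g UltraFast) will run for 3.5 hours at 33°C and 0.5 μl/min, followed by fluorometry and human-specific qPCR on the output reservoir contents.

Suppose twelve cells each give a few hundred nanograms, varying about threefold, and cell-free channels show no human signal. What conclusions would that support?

Let's start with what we measure. Fluorometry responds to any double-stranded DNA, including the background Phi29 makes from primers and trace contaminants. If the cell's genome never amplified, we could still see a substantial mass, but human qPCR would be negative or barely detectable. A HeLa cell holds roughly 10–20 pg, so a few hundred nanograms of human product means amplification on the order of ten-thousandfold, which qPCR easily distinguishes from template simply washing through. Stray human DNA could satisfy both assays, but shared contamination should also appear in our cell-free channels, and they are clean.

Could we be losing signal because branched product tangles in the pillars and blocks flow? Some may stay behind, but we pass about 105 μl over the run, so the product averages only a few nanograms per microlitre, and it is much shorter than the chromosomes the pillars retain. More decisively, we measure what reached the output reservoir. Any retention has already been subtracted from our yield, so it cannot overturn the result. The threefold spread needs no blockage to explain it either, since cell cycle stage alone gives up to twofold, before differences in amplification efficiency.

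With qPCR on the cell outputs confirming abundant human sequence, we can conclude that the chip amplifies individual HeLa genomes and delivers enough DNA for library preparation. Many kits need only 1–100 ng, so even our lowest yield should suffice after cleanup. We can go ahead with libraries, and let sequencing establish coverage uniformity and allelic dropout, which yield does not measure.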